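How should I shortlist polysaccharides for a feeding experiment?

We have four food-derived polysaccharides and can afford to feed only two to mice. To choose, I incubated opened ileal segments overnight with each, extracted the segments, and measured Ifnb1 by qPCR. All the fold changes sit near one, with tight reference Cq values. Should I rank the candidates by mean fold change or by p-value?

Repeat the screen with the shed villi collected as a separate sample before you rank anything. Overnight explants release villi into the medium, and these may carry the only measurable induction. Your best candidate could look inert in the residual wall, which still produces tidy reference values. Neither statistic repairs that.

Match each treatment to a control from the same mouse with the same Peyer's patch status. Villi from segments containing a patch can respond more, so a compound could otherwise win through lucky allocation.

Harvest on ice, combining all the medium with cold PBS rinses of segment and well through a wide-bore tip. Pellet at approximately 500 × g for five minutes at 4 °C, lyse immediately, and process the wall independently. The spin is a starting point, so verify villus recovery by microscopy, and compare pellet RNA yield and integrity across compounds.

Then rank on the size and consistency of 2^−ΔΔCq across mice, within each fraction and patch class. Keep the tissue results, because different compounds may act in different compartments. If everything stays near one, check earlier times and compound activity before ordering animals.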